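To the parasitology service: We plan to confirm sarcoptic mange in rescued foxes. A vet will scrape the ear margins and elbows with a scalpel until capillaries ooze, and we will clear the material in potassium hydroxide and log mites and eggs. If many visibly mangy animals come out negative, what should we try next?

Reply: Shallow sampling is the usual suspect, but scraping to capillary bleeding is deep enough.

I would look at your log, which admits only two finished shapes. When recognition depends on a typical appearance, altered specimens become background. Plankton counters meet this with a diatom's bacterial partner, normally identified by its orange fluorescence: where it shines red instead, its hosts look vacant. Your scalpel and ordinary hatching could similarly disguise mites and eggs, making infested foxes seem clear.

In human scabies, slides often hold fragments without an intact mite or egg. I only suspect the same in foxes, so test it before scraping again. Keep the negative slides and reread them promptly at 100× beside reference images. Log legs, mouthparts and body pieces as mite fragments, and split shells, halves and slivers as eggshell fragments. Have a second reader judge doubtful pieces. If fragments explain the shortfall, some negatives should turn positive, and both columns should stay.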